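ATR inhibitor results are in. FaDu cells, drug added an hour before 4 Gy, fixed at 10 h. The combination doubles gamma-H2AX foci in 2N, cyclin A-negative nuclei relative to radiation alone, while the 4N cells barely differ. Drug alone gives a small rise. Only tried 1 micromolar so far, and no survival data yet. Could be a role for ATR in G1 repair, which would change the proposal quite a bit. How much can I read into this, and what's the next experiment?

I wouldn't change the proposal yet. ATR inhibition overrides the G2 checkpoint, so the likeliest explanation is that cells irradiated in late S or G2 divided with unrepaired breaks and were scored as G1. With radiation alone, those cells would mostly have waited and repaired. Stalled early S cells with little cyclin A could also contribute.

Next, follow cells that were in G1 when irradiated:

1. Repeat vehicle, drug, 4 Gy and the combination, fixing at 0.5, 4 and 10 h to separate initial damage from repair.
2. Keep 1 to 2 micromolar EdU present from drug addition to exclude anything that replicates.
3. Run each arm with and without nocodazole (50 to 100 ng/mL, added with the drug and kept until fixation). EdU alone misses daughters of G2 cells.
4. Score 2N, EdU-negative, cyclin A-negative nuclei. Without nocodazole, also check phospho-histone H3 at 2 to 4 h and micronuclei at 10 h for checkpoint escape.

If blocking division removes the excess, it's probably inherited damage, which still fits a radiosensitization proposal. Prolonged mitotic arrest itself causes damage, so check the 10 h result by live tracking without nocodazole. If the excess persists in undivided cells, a G1 role is worth pursuing. Confirm with 0.1 to 1 micromolar drug, phospho-CHK1 Ser345 as the target readout and a second ATR inhibitor, using a DNA-PK inhibitor as the positive control.

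Start clonogenics at 0, 2, 4 and 6 Gy now, since you'll need them either way.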